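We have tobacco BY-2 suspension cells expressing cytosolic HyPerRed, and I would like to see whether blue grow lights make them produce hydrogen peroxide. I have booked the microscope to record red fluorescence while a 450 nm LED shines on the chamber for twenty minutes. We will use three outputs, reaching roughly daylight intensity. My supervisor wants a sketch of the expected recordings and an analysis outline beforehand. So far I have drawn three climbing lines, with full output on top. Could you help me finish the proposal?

Redraw the raw recordings as a short shelf at 1.0 followed by a downward slope, with full output at the bottom. Although HyPerRed emits red light, your LED can bleach it. Peroxide can only about double its brightness, and accumulating losses can overtake that gain. The cells making the most peroxide may thus finish dimmest.

A shelf of around two minutes is a starting guess based on sparse evidence from yeast. Run a pilot to find the timing in BY-2 cells. Your weakest setting could still give a rise if it bleaches little.

1. Before using that booking, obtain a line expressing HyPerRed-C199S, which does not respond to peroxide. Record it at all three outputs with the same exposures and schedule. A fitted bleaching curve cannot replace it, since a fit to the active sensor includes the peroxide response.
2. In both lines, convert each cell's median intensity to f(t) = F(t)/F(before light).
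3. For every sensor cell, calculate R(t) = f(t)/mean[f_C199S(t)], using the control at that output and moment. As an arithmetic illustration, retaining 65% when the control retains 50% gives R = 1.3.
4. Display both uncorrected sets of curves next to mean R and its uncertainty. Your climbing lines belong in this corrected panel, if more light does produce more peroxide.
5. Compare the two lines statistically using their per-cell f values, before dividing by the control. Choose Mann–Whitney if a few bright cells skew the data.
6. With the LED off and imaging kept minimal, add peroxide and verify that only the active sensor brightens.

State in the proposal that this approach assumes the two proteins bleach at the same rate, and that it yields relative changes only.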